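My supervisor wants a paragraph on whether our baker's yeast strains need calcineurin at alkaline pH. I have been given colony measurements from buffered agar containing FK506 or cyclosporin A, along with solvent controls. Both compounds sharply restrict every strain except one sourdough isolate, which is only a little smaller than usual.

I cannot call that isolate independent yet. Two drugs with different binding partners can both miss much of its calcineurin activity, even at doses that suppress its relatives, so I expect a knockout to fare worse. I will delete CNB1 in each background and compare untreated mutants with untreated and drugged parents at normal and alkaline pH. I will repeat this in shaken, buffered broth, where any advantage the sourdough mutant keeps on agar may disappear. Precedent is scant and comes from heat stress in another fungus, so I need both checks.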